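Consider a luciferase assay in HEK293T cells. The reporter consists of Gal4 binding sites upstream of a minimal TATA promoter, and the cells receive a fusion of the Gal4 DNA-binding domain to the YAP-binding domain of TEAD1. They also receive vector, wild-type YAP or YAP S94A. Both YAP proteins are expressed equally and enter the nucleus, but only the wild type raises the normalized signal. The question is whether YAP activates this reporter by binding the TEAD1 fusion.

YAP cannot bind DNA by itself, so its effect on a promoter comes from the factors that recruit it. In a simple additive model, write:

Wild type − vector = T + P

Here T is the contribution through TEAD, and P is the contribution through other partners using the same surface. If S94A disables that surface, the mutant falls to the vector level, giving:

Wild type − S94A = T + P

The mutant comparison therefore cannot separate the two terms. This matters for an endogenous gene such as IL6 in basal mammary cells, because S94A also weakens association with SRF. Finding T then requires TEAD depletion in the presence of wild-type YAP.

The present promoter, though, is built from Gal4 sites and a TATA box. It offers SRF no binding element, and its recruiting factor is the supplied TEAD1 fusion. Thus P is effectively zero, and wild type minus S94A estimates T.

Calculate that difference across independent transfections, with the routine Gal4-only background control. Conclude as usual that activation of this reporter requires YAP to bind TEAD1.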